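Why can a good reagent leave part of a specimen untouched? In whole flatworms, RNA probes label deep cells poorly. A clearing solution applied beforehand makes those cells brighter and more evenly stained, possibly by removing lipids and loosening the tissue.

In nematode larvae, antibodies cannot stain internal cells until the cuticle is partly digested. Strains need different digestion times, for unknown reasons, so a fixed treatment can give false negatives. Both methods depend on opening a route inward.

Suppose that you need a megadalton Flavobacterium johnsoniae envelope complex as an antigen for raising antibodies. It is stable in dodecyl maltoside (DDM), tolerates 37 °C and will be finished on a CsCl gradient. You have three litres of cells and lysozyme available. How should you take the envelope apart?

Any method must bring an enzyme to a buried layer, and covered material tends to be treated incompletely. Lysozyme corresponds to the stains, and the outer membrane to the cuticle. Digesting only intact cells probably leaves peptidoglycan fragments holding OmpA-like proteins together. These can copurify in bulk, so your antiserum might largely recognise contaminants.

Unlike the larvae, your cells need not keep their shape. Dissolve them first and digest afterwards.

1. Lyse in buffer with 1% DDM for 45 minutes on ice, and clarify at 10,000 × g.
2. Pellet at 140,000 × g for 40 minutes.
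3. Resuspend in Tris buffer with 500 mM NaCl, 1% DDM, protease inhibitors, 5 mM EDTA and 0.5 mg/mL lysozyme.
4. Incubate for 15 minutes at 37 °C.
5. Pellet again, discard the supernatant, and proceed to the gradient.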